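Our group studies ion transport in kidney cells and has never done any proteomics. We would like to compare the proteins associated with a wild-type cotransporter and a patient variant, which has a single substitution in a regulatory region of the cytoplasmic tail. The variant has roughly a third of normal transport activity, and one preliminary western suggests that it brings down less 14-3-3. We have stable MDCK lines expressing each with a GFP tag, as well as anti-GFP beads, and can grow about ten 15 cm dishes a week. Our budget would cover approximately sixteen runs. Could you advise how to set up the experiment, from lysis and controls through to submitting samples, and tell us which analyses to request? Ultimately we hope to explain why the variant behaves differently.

I would run label-free pull-downs of wild type, variant and a GFP-only control (ideally membrane-targeted), with four independently grown replicates each. Spend two further runs on a pilot and reserve two for repeats. Talk to the facility first, and compare total and surface expression by biotinylation, since reduced surface delivery alone could explain the activity.

Use one confluent dish per sample, processing all three lines together. Lyse cold in 1 ml of 50 mM Tris pH 7.5, 150 mM NaCl and 1% DDM with protease and phosphatase inhibitors, as 14-3-3 binding usually depends on phosphorylation. Clear, bind equal protein to 25 µl beads for 1–2 hours, then wash three times with 0.05% DDM and twice without detergent. Blot a tenth, warming at 37 °C because boiling aggregates transporters, and submit the rest as the facility prefers, usually frozen beads.

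Request on-bead digestion, DIA acquisition in randomised order, and a search against dog proteins plus both tagged constructs. Ask for enrichment over control, then variant versus wild type normalised to transporter recovered, with false discovery correction. Also request a phosphosite search, checking that trypsin gives a usable peptide around your substitution.

Less 14-3-3 with unchanged phosphorylation would suggest a damaged binding site. Less of both could mean impaired kinase recognition, weaker binding that exposes the site to phosphatases, or a combination. If the substitution lies near a 14-3-3 phosphosite, compare the affinities of synthetic wild-type and variant phosphopeptides, which bypass the kinase and may bind better than the pull-down suggests. Test causality by mutating that phosphosite and measuring transport and surface expression.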